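A hasty reader would say that stripping sialic acid sugars from cells makes them produce more of the receptor Siglec-1, since one antibody stains them more brightly. In fact, the sugars were hiding existing receptor, and another antibody shows little change.

Similarly, a lipid-anchored protein can seem anchorless when aggregated, because some fails to enter a detergent layer until it is unfolded. The lipid is probably buried. In both assays, poor access passes for absence.

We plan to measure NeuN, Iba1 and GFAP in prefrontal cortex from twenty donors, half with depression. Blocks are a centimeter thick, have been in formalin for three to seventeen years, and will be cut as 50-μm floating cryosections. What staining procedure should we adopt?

Here too, access may differ among samples. NeuN is the target, and crosslinks are probably its covering, so long-fixed donors could falsely appear short of neurons. Retrieval may not clear this covering, which makes antibody choice decisive. Findings differ between labs, so don't skip the pilot.

1. Choose by performance in old tissue, not clonality. Abcam's mouse monoclonal ab104224 can stain after twenty years, whereas rabbit monoclonal ab177487 works at one but can fail from five.
2. Heat sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes.
3. Pilot ab104224 at 1:5,000 for 18 hours on both fixation extremes, then fix one development time.
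4. Match groups for fixation duration, which can lower NeuN, Iba1 and Nissl intensity but raise GFAP.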